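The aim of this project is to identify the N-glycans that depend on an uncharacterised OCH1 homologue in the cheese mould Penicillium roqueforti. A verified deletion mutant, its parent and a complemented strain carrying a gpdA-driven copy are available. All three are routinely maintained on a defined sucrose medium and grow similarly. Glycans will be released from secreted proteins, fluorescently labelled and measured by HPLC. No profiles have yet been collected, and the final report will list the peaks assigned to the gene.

Culture conditions will be settled first, because the routine medium could leave the pathway unused and make parent and mutant indistinguishable. Aspergillus fumigatus behaves this way, producing detectable Och1-dependent glycans in Sabouraud broth but not minimal medium. As this may not extend to Penicillium, we will screen the parent in several media, including Sabouraud, for peaks additional to the cores.

All strains will then be grown in both the defined medium and the best candidate broth. Single batches and processed uninoculated blanks will account for foreign glycans. Profiles of total secreted protein will be calibrated with Man5GlcNAc2 to Man9GlcNAc2 and recorded far past the largest standard.

Three rules will govern interpretation.

1. A parental peak will be assigned to the gene if mutant and blank lack it and complementation restores it.
2. Extra peaks confined to the gpdA strain will indicate an active enzyme, probably uninduced in the parent, and prompt further media screening.
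3. Identical profiles throughout will prompt checks of expression and redundancy before any negative conclusion.

Structural assignments will require mass spectrometry and mannosidase digestion.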